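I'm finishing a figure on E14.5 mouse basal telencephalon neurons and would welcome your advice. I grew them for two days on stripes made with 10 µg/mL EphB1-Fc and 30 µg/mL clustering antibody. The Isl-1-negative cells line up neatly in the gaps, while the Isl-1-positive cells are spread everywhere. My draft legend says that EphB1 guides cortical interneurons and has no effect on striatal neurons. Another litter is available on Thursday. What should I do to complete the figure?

Use Thursday's litter to test a fivefold stronger coating before keeping that legend. Interneuron avoidance shows that the protein is active, but striatal neurons can detect EphB1 at your dose without getting enough signal to stop.

Make 50 µg/mL EphB1-Fc, preclustered with 80 µg/mL fluorescent anti-human IgG, your main condition. Run your existing mixture beside it, and give each its own Fc control at equal molarity and antibody concentration. Coat for 30 minutes at 37°C, add laminin and poly-L-lysine, seed roughly 750 cells/mm², and fix two days later.

Score the two Isl-1 classes separately, since opposite preferences cancel when pooled. Convert soma counts to densities and take D_on/(D_on + D_off). At the higher dose, expect striatal neurons above 0.5 and interneurons below it, with controls close to 0.5.

If striatal cells stay uniform, compare Src phosphorylation at tyrosine 418 on and off the stripes. A difference justifies trying more protein. If they accumulate, film them to distinguish stopping from attraction or adhesion. The best dose is not established, so confirm it with your lot and surface.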